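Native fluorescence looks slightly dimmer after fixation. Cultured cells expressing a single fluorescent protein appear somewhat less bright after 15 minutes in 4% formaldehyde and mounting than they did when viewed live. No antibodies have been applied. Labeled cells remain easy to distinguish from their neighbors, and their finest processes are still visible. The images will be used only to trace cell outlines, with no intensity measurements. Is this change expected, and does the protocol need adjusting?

Yes, some dimming is expected, and your protocol doesn't need changing. Formaldehyde fixation and mounting both commonly reduce fluorescent protein brightness a little. Since you can distinguish the cells and see their finest processes, you have everything you need for tracing.

Raise the exposure slightly if it helps, and don't worry if cell bodies look very bright, provided their edges remain clear. Store the slides in the dark at 4°C and image them within a week or so, as the signal can fade with storage.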